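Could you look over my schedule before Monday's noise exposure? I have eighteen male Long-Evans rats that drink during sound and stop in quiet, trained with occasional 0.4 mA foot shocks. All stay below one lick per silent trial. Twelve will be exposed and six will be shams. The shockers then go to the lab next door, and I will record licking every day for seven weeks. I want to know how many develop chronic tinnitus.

Your count would include rats that had merely learned that silence is now safe. Without shock, suppression fades and even shams pass their baseline cutoff.

Keep the shockers, and continue the training schedule and current in both groups. Shock at most half of silent licks, never in the first two seconds, with caps of two per preceding sound band and ten per session. Tinnitus-like licking can survive such limited punishment, although some relearning remains possible. Count rats consistently above cutoff in weeks five through seven, after checking that shams stayed within it.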